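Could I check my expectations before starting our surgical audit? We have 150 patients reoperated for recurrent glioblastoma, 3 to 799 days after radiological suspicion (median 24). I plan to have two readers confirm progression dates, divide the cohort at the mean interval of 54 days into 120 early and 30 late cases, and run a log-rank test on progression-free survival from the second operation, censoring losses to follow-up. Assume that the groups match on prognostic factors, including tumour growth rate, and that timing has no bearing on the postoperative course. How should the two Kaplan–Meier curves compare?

The first thing I would consider is the cut-off. Your intervals are strongly right-skewed, so splitting at the mean puts only 30 patients in the late group and pools waits of two months with waits of two years. That could dilute a real effect of timing. Under your assumptions, however, there is no effect to dilute, and a cut-off chosen without looking at outcomes cannot create a systematic difference. The imbalance only costs precision: the standard error of the log hazard ratio will be roughly 25% larger than with 75 patients per group.

The other concern is that late patients had to survive, and remain operable, long enough to reach surgery. If you measured survival from radiological suspicion, that wait would give them a built-in advantage. Your clock starts at the second operation, when group membership is already known, so none of the waiting time is credited to them. Long waits could still select for indolent tumours, but you have stipulated matching on growth rate and other prognostic factors, which closes that route.

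You should therefore expect the two Kaplan–Meier curves to overlap within sampling error, with similar median progression-free survival, a hazard ratio near 1 and, most likely, a non-significant log-rank test. The late curve will have larger steps and wider confidence limits, and may wander from the early curve in the tail, where few patients remain at risk. Your planned comparison is sound on those assumptions.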